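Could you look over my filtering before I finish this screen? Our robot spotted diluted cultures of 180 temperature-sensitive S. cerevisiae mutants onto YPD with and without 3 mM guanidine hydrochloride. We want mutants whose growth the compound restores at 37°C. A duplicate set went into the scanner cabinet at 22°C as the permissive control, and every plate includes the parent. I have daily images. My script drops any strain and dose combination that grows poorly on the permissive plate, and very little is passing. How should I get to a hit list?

Each spot in your images reflects the mutation, any rescue, and the toxicity of guanidine at that plate's temperature. The toxicity differs sharply between your two sets. Wild type tolerates 3 mM well at 30°C, and the dose is usable at 37°C, but at 22°C it can suppress growth altogether, particularly from dilute inocula. Your filter may therefore be discarding real rescues.

1. Remove that filter. Call candidates by comparing each mutant with and without drug at 37°C, then retest them from fresh cultures. This change matters most.

2. Inspect the parent at 22°C, and spot it on spare plates from that batch at 30°C. Failure only in the cabinet points to temperature rather than bad agar.

3. Rebuild the permissive control at 30°C for mutants that tolerate it. For the others, choose the warmest suitable temperature and have the robot spot serial dilutions, parent included, on 0, 0.5, 1, 2 and 3 mM. Hand streaks would understate the inhibition. Existing evidence is limited to qualitative plates of a few strains, so I cannot give you a safe dose in advance.

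4. Measure colony sizes at equal times and keep scanning for stragglers. At countable dilutions, calculate colonies with drug divided by colonies without, corrected for dilution. Select the highest dose that dependably gives separate colonies.

5. Score sensitivity as treated growth divided by untreated growth, compared with the parent's ratio at that temperature. Go lower if the parent is barely visible.

6. If the reduced dose is meant to inhibit Hsp104, confirm that it cures a prion reporter passaged through single colonies, scoring on plain medium against untreated cells. If it fails, use dominant-negative Hsp104.

7. Before crediting either rescue or sensitivity to Hsp104, delete the gene in that mutant and look for the same effect without guanidine.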